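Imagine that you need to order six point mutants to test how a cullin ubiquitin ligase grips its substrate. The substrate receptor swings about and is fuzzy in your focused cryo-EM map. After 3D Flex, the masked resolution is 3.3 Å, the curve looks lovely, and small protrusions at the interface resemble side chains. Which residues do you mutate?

Your choice depends on whether those protrusions are real. Both half-maps were made with the same learned motions, so their agreement may include noise. A snug mask can cut away the solvent where you would notice this.

So take the unfiltered halves, remove the mask, and plot their Fourier shell correlation to Nyquist. Do likewise for the focused refinement. Does only the flexible curve show a late shelf or bump? That suggests overfitting, and you should choose no residue from detail at or beyond its start. We don't know how much the protein density itself is affected.

You can still position the receptor if its local resolution is clearly coarser than that point. Low-pass filter to that local resolution, fit a known structure with distance restraints, and refine the complete ligase against the focused map with reference restraints. Now you have a candidate contact surface, and your mutants should scan it without assuming particular side-chain pairs.

If the unmasked curve settles near zero, use the improved map as far as local resolution permits.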